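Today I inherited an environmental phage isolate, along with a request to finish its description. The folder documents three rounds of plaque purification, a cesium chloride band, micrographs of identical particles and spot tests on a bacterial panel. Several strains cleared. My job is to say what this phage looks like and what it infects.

Before I write "this phage", what tells me there is only one? The band speaks to density and the pictures to shape. The picking seems stronger, but it assumes that phages separate independently, and two with quite different genomes can turn up together plaque after plaque. There is too little evidence to say how likely that is. If it happened here, I could be merging two host lists. My draft will say that the stock cleared these strains and may hold several phages.

What I need most is a genome count from the very batch that was spotted. I'll have nuclease-treated particles deeply sequenced, assemble all clean reads de novo, and go through every viral contig and the leftover reads. If one genome accounts for essentially everything viral, I can claim one phage within the detection limit.

Otherwise I'll make primers for each genome and test several fresh plaque lysates, plus uninfected host in case of a prophage. Anything with one marker gets regrown and resequenced. Markers that never part get reported as co-occurring phages. Last, I'll confirm hosts by dilution plating, using genome-specific qPCR on any mixture to see which member grows.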